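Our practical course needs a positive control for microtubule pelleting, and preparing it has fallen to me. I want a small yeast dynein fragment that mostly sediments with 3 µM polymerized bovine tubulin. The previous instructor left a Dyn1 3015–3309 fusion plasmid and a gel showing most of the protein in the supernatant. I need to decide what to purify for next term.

Pellet bands reflect a binding equilibrium, so with excess tubulin T, I expect a bound fraction near T/(Kd + T) for fully active protein. Spinning longer won't change that. My inherited boundaries put the stalk helices in their weak register, predicting only about a quarter bound.

I'll replace the stalk by joining Dyn1 3097–3220 straight onto seryl-tRNA synthetase's coiled coil, with no linkers. A Kd around 1 µM should bring down about three quarters. These estimates rest on limited evidence, so I'll titrate both proteins before class.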